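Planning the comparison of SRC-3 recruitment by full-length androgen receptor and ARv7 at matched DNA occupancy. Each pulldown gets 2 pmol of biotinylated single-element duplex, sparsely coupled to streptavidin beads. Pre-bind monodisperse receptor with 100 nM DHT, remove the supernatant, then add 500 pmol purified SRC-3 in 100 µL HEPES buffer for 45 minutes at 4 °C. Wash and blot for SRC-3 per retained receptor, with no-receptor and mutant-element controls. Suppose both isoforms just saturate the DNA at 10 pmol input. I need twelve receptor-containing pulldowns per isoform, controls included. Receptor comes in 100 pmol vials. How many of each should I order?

Twelve pulldowns at 10 pmol each come to 120 pmol per isoform, which would mean two vials with 80 pmol left over. Before ordering, I want to see whether anything in the design pushes the real requirement above 200 pmol.

Could I have undercounted because the receptor binds as a dimer? A single element takes two receptors, so 2 pmol of duplex holds at most 4 pmol specifically. My 10 pmol figure is the input needed for saturation, so it already covers both subunits and whatever stays unbound or inactive. The mutant-element controls are among the twelve, and the no-receptor controls consume none.

What about receptor leaving the DNA once I remove the supernatant? Some may dissociate during the 45 minutes and the washes, and ARv7 need not leave at the same rate as the full-length protein. But extra input cannot load sites that are already full, and I am measuring SRC-3 per retained receptor, so the blot will show whether occupancy stayed comparable. Ligand loss is a related thought, since full-length receptor depends on DHT, but bound DHT comes off slowly at 4 °C compared with this incubation. Neither calls for more protein.

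Then there is the large amount of SRC-3. Adding 500 pmol in 100 µL gives 5 µM, against at most about 40 nM DNA-bound receptor. I have no need to scale the receptor up to match, because that excess keeps free SRC-3 essentially constant for both isoforms. Even if only one percent of the receptor kept a partner through washing, I would have roughly 40 fmol, or about 6 ng of SRC-3, which a decent antibody should detect. The no-receptor beads will show the background, while sparse coupling and monodisperse receptor limit apparent recruitment through clustering.

The arithmetic holds, and given saturation at 10 pmol I am confident in it. I will order two vials of full-length receptor and two of ARv7, enough for the twelve pulldowns and nominally eight spare per isoform.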